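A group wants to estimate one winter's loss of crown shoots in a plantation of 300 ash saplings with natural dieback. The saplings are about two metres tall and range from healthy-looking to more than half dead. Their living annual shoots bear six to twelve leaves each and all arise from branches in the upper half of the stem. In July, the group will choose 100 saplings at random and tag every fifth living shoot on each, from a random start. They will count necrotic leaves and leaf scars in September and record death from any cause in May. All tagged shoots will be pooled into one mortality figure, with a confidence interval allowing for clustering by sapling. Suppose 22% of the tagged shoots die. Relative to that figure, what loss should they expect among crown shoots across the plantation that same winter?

A nearly healthy sapling may carry many times as many living shoots as one that is more than half dead, and it may lose a quite different share of them. So I need the trees to count in proportion to the shoots they have. A fixed number of tags per tree would give sparse, sick crowns too much weight, but tagging every fifth shoot puts about twenty tags on a tree with a hundred shoots and two on a tree with ten. Each sapling has a one in three chance of selection, so every living shoot in the plantation has the same one in fifteen chance of a tag. Pooling gives the weighting I want.

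Are these all crown shoots? Diseased ash often sprouts from the base, and such sprouts could die at a different rate and distort the total. Here, though, all the living annual shoots arise from branches in the upper half of the stem. At two metres, the tops are also within reach. A repeating branch pattern might line up with the count on one tree, but random starts across a hundred trees leave no consistent preference for leaders or side shoots.

The dieback fungus commonly enters shoots through their leaves, so leaf number and early shedding could affect which shoots die. That would matter for interpreting the September counts, but those counts do not determine which shoots stay in the sample, and the May figure includes every cause of death. Wood killed in earlier years is excluded because only living shoots are tagged. Strictly, the interval runs from July to May, which reasonably brackets one winter's loss.

Shoots on one sapling can die together when a lesion girdles the stem. That reduces precision, and the clustered interval already allows for it.

I would expect the plantation to lose about 22% of the crown shoots that were alive in July. I see no reason to shift that figure up or down, and I would take their interval as a fair statement of the uncertainty.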